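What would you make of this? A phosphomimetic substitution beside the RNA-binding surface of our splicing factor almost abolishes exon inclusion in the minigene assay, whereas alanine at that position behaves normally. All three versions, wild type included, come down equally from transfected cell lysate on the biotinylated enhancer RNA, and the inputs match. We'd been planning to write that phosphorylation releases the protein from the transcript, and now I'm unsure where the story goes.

Your data suggest that the phosphomimetic still binds RNA but can't activate splicing, perhaps because it fails to recruit a partner. I'd put the release model on hold, though equal bands don't establish equal affinity.

Before dropping it, titrate the lysate and include a mutant enhancer RNA. A change beside a broad binding surface can leave most contacts intact, and bait far above the Kd can hide weaker affinity. This varies between proteins, so check by titrating purified protein against trace RNA in a gel shift, which also excludes bridging by endogenous factors. Check localization too, because a protein stranded in the cytoplasm would give exactly your result.

If binding and localization hold up, compare partners in those RNA pulldowns, by mass spectrometry or blotting for candidates such as U1-70K and U2AF.

The normal alanine result fits if wild type is mostly unphosphorylated. To tie the story to real phosphorylation, activate or coexpress the candidate kinase and ask whether wild type loses activity while the alanine version resists.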